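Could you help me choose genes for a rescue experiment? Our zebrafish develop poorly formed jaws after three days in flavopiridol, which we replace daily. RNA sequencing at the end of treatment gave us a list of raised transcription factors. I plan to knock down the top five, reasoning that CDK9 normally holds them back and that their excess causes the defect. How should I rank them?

First check that inhibition raises them, or you may knock down genes whose early loss did the damage. Larvae can regain phosphorylation of CDK9's target despite daily dosing, and initially reduced transcripts can overshoot.

Collect treated and vehicle siblings at three hours, then daily through harvest. Measure your candidates and polymerase II phospho-Ser2, normalised to total polymerase II. Rank genes by their increase in the earliest sample with phosphorylation clearly below control. Set aside those that rise only later as possibly compensatory, even if phosphorylation stays low, because transcripts can rebound regardless.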